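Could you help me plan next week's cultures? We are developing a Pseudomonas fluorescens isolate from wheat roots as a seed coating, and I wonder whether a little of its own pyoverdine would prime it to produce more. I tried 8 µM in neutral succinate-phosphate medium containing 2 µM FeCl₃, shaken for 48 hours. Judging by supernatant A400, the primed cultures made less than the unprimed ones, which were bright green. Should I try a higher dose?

Change the iron salt first. Ferric chloride leaves your controls iron-starved and producing heavily, so pyoverdine's iron delivery can make induction look like inhibition. Add 0, 1 or 8 µM pyoverdine, then freshly dissolved, filtered ferrous sulfate to 2 µM. That order allows binding before precipitation. Despite aeration, this salt can keep controls repressed for two days without a chelator. Keep a ferric set alongside, and compare net synthesis in µM: A400/0.019 minus the dose, using a 1 cm cuvette. Your isolate may differ, so confirm that ferrous controls grow nearly unpigmented, and otherwise find the lowest repressing iron level.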